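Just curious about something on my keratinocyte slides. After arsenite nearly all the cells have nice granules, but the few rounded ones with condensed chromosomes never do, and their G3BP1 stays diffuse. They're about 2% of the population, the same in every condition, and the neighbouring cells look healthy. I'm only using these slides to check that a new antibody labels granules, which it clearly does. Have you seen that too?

That's a well-known pattern, and nothing is wrong with your slides. Rounded cells with condensed chromosomes are almost certainly in mitosis, and mitotic cells are very resistant to forming stress granules, even with arsenite. About 2% is an ordinary mitotic fraction for growing keratinocytes.

The usual explanation has two parts. Translation elongation slows during mitosis, so ribosomes stay on mRNAs and less free RNA is released to build granules. Mitotic kinase activity, notably from DYRK3, also helps keep several kinds of condensate dissolved. The ability to make granules returns once the cells finish dividing.

Dying cells can round up too, but they tend to show blebbing and smooth, dense nuclear fragments rather than distinct chromosomes or a metaphase plate. With healthy neighbours and the same frequency in every condition, I wouldn't suspect that. Phospho-histone H3 (Ser10) staining would confirm mitosis if you ever wanted to, but your antibody check doesn't need it.

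If you later quantify granules, exclude mitotic cells consistently using the DNA stain, especially with treatments that arrest cells in mitosis, since those could look like granule inhibitors. For now, you can go ahead and use the antibody.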